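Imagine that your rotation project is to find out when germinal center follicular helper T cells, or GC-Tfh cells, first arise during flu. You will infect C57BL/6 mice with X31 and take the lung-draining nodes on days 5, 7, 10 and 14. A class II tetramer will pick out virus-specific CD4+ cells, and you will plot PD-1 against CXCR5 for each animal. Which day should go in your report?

You will be tempted to choose the day the upper right corner fills. But that corner is occupied by days 6 to 7, before germinal centers exist. Its cells then have about as much Bcl6 as their neighbors in the intermediate gate, and much less than the corner will show at the peak. You would be giving two stages one name.

Not every laboratory gets this result, so test it in your mice. Add a Bcl6 antibody, fix your gates and settings across days, and read mean fluorescence intensity, because a moderate cell and a bright cell both score as positive. Subtract the naive cell value from the high and intermediate values, then divide the first by the second. An answer around 1 means intermediate Bcl6. Compare raw intensities on days 7 and 14 as well. Alongside, count germinal center B cells and look for GL7+ IgD-negative patches in sections.

Should the corner fill only once those patches exist, report the day it fills. Should it fill earlier with Bcl6 already at peak level, let the counts and sections set the date. Should its early Bcl6 be intermediate, report the first day with both germinal centers and clearly raised Bcl6.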